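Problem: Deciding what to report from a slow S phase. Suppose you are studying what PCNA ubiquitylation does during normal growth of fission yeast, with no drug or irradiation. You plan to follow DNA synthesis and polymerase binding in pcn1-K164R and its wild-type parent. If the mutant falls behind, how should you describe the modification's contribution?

The only mutant here changes PCNA's own sequence, at a residue that accepts both ubiquitin and SUMO. Without damage, that change slows overall replication and reduces Polε on DNA. Cells lacking the ubiquitin ligase Rad18 show neither effect. A faulty clamp is the likely explanation, though modifications could also be covering for each other.

Findings vary among laboratories, so establish the pattern in your own background:

1. Grow independent cultures of matched wild type, K164R, rad18Δ and rad18Δ K164R. Add pli1Δ to examine Pli1-dependent SUMOylation.
2. Measure when S phase begins separately from how it proceeds.
3. If the three mutants are equally affected, and the assay has room to show something worse, accept K164R as a proxy in that assay.
4. If all resemble wild type, use a finer assay. Rad18 loss delays late regions, reduces loaded PCNA and increases single-stranded gaps.
5. If K164R is worse than rad18Δ and the double matches K164R, call the excess unexplained. Report only the shared portion as the contribution of Rad18-dependent PCNA ubiquitylation, and continue with rad18Δ.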